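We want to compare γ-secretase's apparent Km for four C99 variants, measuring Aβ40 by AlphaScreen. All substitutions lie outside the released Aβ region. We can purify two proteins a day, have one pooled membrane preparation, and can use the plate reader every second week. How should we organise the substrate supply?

Unequal antibody recognition of the products isn't a concern, since every variant releases identical Aβ40. Your timetable, however, invites stockpiling, and a preparation left waiting can change without any loss in amount. Worm RNA does so during slow, warm lysis: yield holds up while the strands break, probably through nuclease action.

Stockpiled C99 has its own hidden fault, probably aggregation. Especially past a week at −80°C, it can saturate well but give lagging, stepped or scattered low-substrate signals. Differences in storage could then pass for differences between variants.

Purify on reader days and use the C99 immediately, running one variant beside fresh wild type each time. For every preparation, serially dilute actual low-substrate reactions, because synthetic standards cannot vouch for them. Match C99 in the calibration, and require the same back-calculated Aβ across dilutions. If no range gives that, purify again.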